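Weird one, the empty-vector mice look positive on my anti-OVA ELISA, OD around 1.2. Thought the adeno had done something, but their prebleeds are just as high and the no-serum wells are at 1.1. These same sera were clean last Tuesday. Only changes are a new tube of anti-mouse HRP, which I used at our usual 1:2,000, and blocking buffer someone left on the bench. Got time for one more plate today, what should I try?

My bet is that the new HRP conjugate is too concentrated at 1:2,000, with spoiled blocker second. An OD of 1.1 without serum means the background isn't coming from your mice.

Use today's plate to separate the two and find a working dilution:

1. Block half of an OVA-coated plate with fresh buffer and half with the bench buffer for an hour, using the matching buffer as diluent.
2. On each half, run the new conjugate at 1:2,000, 1:5,000, 1:10,000 and 1:20,000, plus the old tube at 1:2,000 if any remains. Check the new label, as stock strengths differ.
3. For each condition, run duplicate no-serum, prebleed and known positive wells.
4. Add a few wells without conjugate, wash five times with fresh PBS containing 0.05% Tween, and develop for your usual time.

If the new conjugate is high in both buffers and cleans up on dilution, use the dilution that keeps blanks below about 0.1 with a strong positive. If only the bench half is high, it's the blocker. Colour without conjugate points to contaminated substrate, so check that your TMB is colourless before starting.

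If background only disappears along with the positive signal, borrow another conjugate, ideally cross-adsorbed. Rerun the samples once it's clean, rather than subtracting a blank that large.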